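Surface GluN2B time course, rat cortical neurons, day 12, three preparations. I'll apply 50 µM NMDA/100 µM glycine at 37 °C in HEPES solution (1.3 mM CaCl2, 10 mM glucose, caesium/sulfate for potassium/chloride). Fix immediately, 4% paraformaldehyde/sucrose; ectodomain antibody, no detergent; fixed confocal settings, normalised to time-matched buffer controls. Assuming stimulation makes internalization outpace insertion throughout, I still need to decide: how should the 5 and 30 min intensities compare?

Your signal comes from GluN2B ectodomains that the antibody can reach after fixation. Because you label afterwards, it is a snapshot of the surface pool, including newly inserted receptors. If trafficking did not change and the cells stayed intact, both time points would sit near their buffer controls.

The main alternative cause of a change is excitotoxicity, since 50 µM NMDA for 30 minutes can kill cortical neurons. To mislead you, though, it would have to rupture or detach a substantial fraction before fixation. Early lysis depends largely on sodium and chloride entry followed by water, and replacing chloride with poorly permeant sulfate suppresses that swelling. Calcium-dependent death can still follow, but it mostly develops over hours, and you fix immediately. Some neurons may be committed to dying, but few should have disintegrated. Calpain cleavage of the cytoplasmic tail would not itself remove your extracellular epitope either.

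Paraformaldehyde can also make membranes slightly leaky, letting antibody reach internal receptors. That would shrink the apparent loss, and erasing it would require extensive access to the internal pool, which is unlikely with ordinary fixation and no detergent. An antibody against an intracellular epitope on a sister coverslip would check membrane integrity.

With internalization outpacing insertion throughout, the surface pool keeps shrinking, so you should see lower normalised intensity at 30 minutes than at 5 minutes. Both should be below their time-matched controls, although the 5 minute decrease may be small. The decline need not be linear, and your assumption fixes its direction but not its size.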